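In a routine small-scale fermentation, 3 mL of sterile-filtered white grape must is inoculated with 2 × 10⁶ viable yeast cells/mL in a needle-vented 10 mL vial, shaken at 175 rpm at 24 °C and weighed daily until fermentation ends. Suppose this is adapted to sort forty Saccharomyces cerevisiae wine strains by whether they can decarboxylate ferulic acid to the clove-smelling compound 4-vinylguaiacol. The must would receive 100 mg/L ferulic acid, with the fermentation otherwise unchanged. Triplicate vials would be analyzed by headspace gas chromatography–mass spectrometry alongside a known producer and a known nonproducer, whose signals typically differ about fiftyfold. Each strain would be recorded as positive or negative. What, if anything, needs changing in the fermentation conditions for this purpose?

Let's start with whether there's enough substrate. Ferulic acid at 100 mg/L is about 0.5 mM, which could give up to 77 mg/L of 4-vinylguaiacol. Even a few percent conversion would be easy to see by GC–MS. It's supplied as the free acid, so the yeast needn't release it from grape esters, and the dose is below what I'd expect to seriously inhibit fermentation.

Would capable strains have active enzyme here? They need Fdc1 and the modified flavin cofactor made by Pad1. That system works during sugar-rich fermentation, which is how vinylphenols arise in white wine. Cofactor maturation involves oxygen, but a shaken vial starting with 7 mL of air is better supplied than a wine tank. The acidic must favors entry of the undissociated acid, and inhibition by tannins is mainly a concern in red must.

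I do wonder about losing a smelly product through the vent. Three milliliters of must holds about 0.6 g of sugar, giving roughly 150 mL of carbon dioxide, or fifty liquid volumes. But 4-vinylguaiacol strongly prefers the liquid. Even with a generous air-to-liquid partition ratio of one in a thousand, we'd strip only about 5%. Some product could also react or stick to the lees, but white must lacks the anthocyanins that would be a major sink, and modest losses won't close a fiftyfold gap.

Could a negative look positive instead? Filtration removes other organisms that might decarboxylate the acid. Ferulic acid is essentially nonvolatile, so headspace sampling keeps it out of the hot injector, and any chemical conversion in the vial would also appear in the nonproducer. Strains will ferment at different speeds, but weighing takes each to completion. Differences in final ethanol will shift the headspace response only slightly relative to the separation needed for a yes-or-no call.

Nothing in the fermentation conditions needs changing. Add the ferulic acid and run the forty strains as planned.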